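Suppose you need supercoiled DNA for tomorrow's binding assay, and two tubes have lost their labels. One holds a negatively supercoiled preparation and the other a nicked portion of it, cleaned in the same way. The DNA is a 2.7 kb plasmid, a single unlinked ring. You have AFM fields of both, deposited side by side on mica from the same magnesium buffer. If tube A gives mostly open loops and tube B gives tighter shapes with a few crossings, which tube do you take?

The natural answer is B, so let us ask whether anything here should stop us. Openness can mislead with small right-handed catenanes, in which two rings are threaded through each other. After magnesium deposition, those can appear more spread out when supercoiled and more bunched when nicked.

But our molecule has no partner ring. Small unlinked plasmids, deposited under matching conditions, look more open on average when they are nicked. Both of our samples had the same cleanup and went down from the same buffer, so the familiar reading applies.

You may object that B shows rather few crossings for a supercoiled plasmid. A closed ring keeps its linking number, but it can exchange writhe for twist, and on mica with magnesium it can lack most of the crossings you would predict. So compare the populations as a whole, and don't turn that count into a superhelical density.

The more open population is the nicked one. Label A as nicked, and take tube B for your assay.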